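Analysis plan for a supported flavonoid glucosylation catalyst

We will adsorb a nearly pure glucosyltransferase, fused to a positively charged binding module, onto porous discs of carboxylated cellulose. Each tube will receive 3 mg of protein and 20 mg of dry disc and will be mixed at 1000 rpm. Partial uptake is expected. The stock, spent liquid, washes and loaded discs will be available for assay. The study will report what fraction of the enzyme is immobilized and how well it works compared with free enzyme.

The combination of heavy loading, 150 mg per gram, and fast mixing determines the analysis. With this kind of enzyme and support, about a fifth of the protein binds while about twice that share of activity leaves solution. Treating all the lost activity as bound gives roughly double the yield and half the effectiveness of a protein balance. We will therefore follow both quantities.

1. We will determine total protein and activity in the offered solution (P₀, A₀) and in the spent liquid plus washes (P₁, A₁). Buffer shaken with a disc will be the protein blank. We will check for precipitate, which would be scored as bound.
2. We will assay each washed disc under the same conditions to obtain its total activity, A_obs.
3. We will compare the specific activities a₀ = A₀/P₀ and a₁ = A₁/P₁, alongside enzyme shaken without a disc. Stability in that control will not validate activity depletion, because it cannot show a loss that requires the support.
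4. Protein yield will be (P₀ − P₁)/P₀. Effectiveness will be A_obs/[(P₀ − P₁) × a₀], which compares bound protein with an equal mass of starting enzyme.
5. Apparent activity yield will be (A₀ − A₁)/A₀.

We will not assign a cause from a gap between the yields. Mixing with discs might inactivate dissolved enzyme, or the discs might select active molecules from a partly inactive stock. In the latter case, our effectiveness would overstate how much activity those molecules retain.

If a₁ matches a₀, a single yield will suffice. If a₁ is lower, the report will carry both yields, mark the activity yield as apparent, and state that effectiveness is based on bound protein.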